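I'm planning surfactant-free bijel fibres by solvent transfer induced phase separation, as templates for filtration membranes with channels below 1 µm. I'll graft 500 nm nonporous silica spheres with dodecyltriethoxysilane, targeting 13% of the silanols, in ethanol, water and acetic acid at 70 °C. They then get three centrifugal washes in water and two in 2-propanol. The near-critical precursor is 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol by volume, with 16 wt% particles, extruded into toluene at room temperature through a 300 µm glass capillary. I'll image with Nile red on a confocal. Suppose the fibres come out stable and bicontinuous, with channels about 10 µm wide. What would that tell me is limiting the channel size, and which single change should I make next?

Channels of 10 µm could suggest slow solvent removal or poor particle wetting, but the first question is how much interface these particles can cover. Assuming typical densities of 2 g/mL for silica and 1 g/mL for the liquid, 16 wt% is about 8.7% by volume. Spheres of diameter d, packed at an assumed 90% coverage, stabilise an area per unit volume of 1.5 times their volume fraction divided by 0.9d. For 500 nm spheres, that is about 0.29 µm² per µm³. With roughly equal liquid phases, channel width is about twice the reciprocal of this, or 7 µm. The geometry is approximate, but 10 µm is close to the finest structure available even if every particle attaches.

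Could better surface chemistry close the gap? Residual acetic acid may alter silica charge, and the actual graft density may differ from the 13% target. Both could affect how many particles attach, but the estimate already assumes that all of them do. Correcting either could only move these spheres towards roughly 7 µm. Faster solvent exchange meets the same limit, since uncovered interface continues to coarsen.

Loading offers too little range as well. Reaching 1 µm would take about seven times the volume fraction, or 60% solids, close to random packing, and each channel would be only two particles wide. Diameter can change by the required factor. At the same loading, the coverage limit falls to about 0.7 µm for 50 nm spheres and 0.35 µm for 25 nm spheres.

The limit is very probably the interfacial area the particles can cover, so switch to roughly 25 nm silica at 16 wt%. That makes submicron channels geometrically possible without guaranteeing them, because charge and wetting may become limiting once there is enough particle area. Scale the silane to the twentyfold greater surface to retain the 13% target, and check by light scattering that the washed particles redisperse, since aggregates would forfeit the gain.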